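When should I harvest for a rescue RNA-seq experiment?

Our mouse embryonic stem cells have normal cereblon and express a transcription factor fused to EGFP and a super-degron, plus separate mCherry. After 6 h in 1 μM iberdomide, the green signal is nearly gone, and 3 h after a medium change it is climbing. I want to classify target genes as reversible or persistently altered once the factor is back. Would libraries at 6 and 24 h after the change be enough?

Those times may work, but settle the dose first, because your factor may not be back when you harvest. After 0.1–1 μM iberdomide, tagged EGFP in mouse cells increases at 3 h after washout and decreases again by 6 h. If your fusion does likewise, genes could look persistently altered simply because their regulator is still scarce.

Another wash at 2 h does not appear to help. Lingering drug is a possible but unconfirmed explanation, and harsher washing is untested. Fortunately, even wild-type mouse cereblon needs far less drug. At 10 nM, expect a reporter half-life of 20–40 minutes and a little over a tenth left at 6 h. A hundred times more removes only slightly more.

Do this by flow before making libraries:

1. Treat for 6 h with 10 nM, and in parallel with 1, 3 and 30 nM. Nobody has mapped where relapse begins between 10 and 100 nM.
2. Rinse cells from every dose and add drug-free medium. Include vehicle wells handled identically and wells that stay on drug.
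3. Read samples before treatment and at 0, 3, 6 and 24 h after washout. Don't skip 6 h, since it exposes the drop.
4. In mCherry-positive cells, use geometric means to obtain (EGFP − background)/mCherry, then divide by the matching vehicle value.
5. Pick the lowest dose that gives enough depletion and keeps the 6 and 24 h readings close to or above the 3 h reading. If they sag, cut the dose before trying more washes.

After 10 nM, tagged EGFP typically reaches about 70% of baseline in 3 h and is similar at 24 h. Your factor could degrade and return differently, so set harvest times from its own curve. Measure its level at each harvest too, because a dosage-sensitive gene might stay altered when restoration is only partial.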